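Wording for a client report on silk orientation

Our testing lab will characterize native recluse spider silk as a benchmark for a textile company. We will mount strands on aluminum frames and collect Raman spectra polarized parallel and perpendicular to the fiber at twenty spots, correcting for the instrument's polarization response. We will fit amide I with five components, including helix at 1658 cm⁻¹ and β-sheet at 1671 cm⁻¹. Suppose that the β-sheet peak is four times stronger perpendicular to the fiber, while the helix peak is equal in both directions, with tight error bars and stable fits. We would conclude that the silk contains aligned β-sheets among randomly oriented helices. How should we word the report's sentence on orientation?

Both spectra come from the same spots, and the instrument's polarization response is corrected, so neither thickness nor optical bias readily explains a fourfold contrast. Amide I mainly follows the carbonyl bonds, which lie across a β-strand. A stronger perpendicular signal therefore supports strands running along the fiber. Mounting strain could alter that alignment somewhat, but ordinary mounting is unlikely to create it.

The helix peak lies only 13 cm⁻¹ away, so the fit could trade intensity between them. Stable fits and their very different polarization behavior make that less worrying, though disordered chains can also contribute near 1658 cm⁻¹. I've been assuming, though, that the helical part of this band is a single structure. Since amide I follows carbonyls, would every kind of helix point them the same way? An α-helix holds them roughly along its axis, whereas an extended 3₁-helix holds them largely across it. If both ran along the fiber and shared this peak, their preferences could cancel. Twenty spots and stable fits would simply measure that cancellation precisely.

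Geometry makes this possible without telling me that it happens. That both types can scatter near 1658 cm⁻¹, and that helical bands near 1266 and 1416 cm⁻¹ can stay polarized when amide I does not, has been observed experimentally. The evidence for such mixtures is thin, so those bands need reading in our own spectra. The one near 1241 cm⁻¹ helps less because β-sheets contribute too.

I'll write: "β-sheet strands are preferentially aligned along the fiber; helix orientation is unresolved, because aligned α- and 3₁-helices can cancel in amide I." Before saying more, I'll fit the 1266 and 1416 cm⁻¹ bands, and use "consistent with random" only if they also show no preference.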